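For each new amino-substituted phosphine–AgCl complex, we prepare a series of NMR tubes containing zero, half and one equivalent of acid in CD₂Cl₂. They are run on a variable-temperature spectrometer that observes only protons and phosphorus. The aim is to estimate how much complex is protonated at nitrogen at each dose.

1. Make up the series with HCl, because its chloride apparently traps silver in a soluble, phosphine-bound dichloroargentate. With triflic acid, disappearance of starting material may simply track AgCl precipitation and phosphonium formation, however cold the tubes are.
2. Cool each tube in dry ice before adding 0, 0.125 or 0.25 µL of 4 M HCl in dioxane per µmol. Keep waiting tubes cold to limit decay.
3. Start at −70 °C. Take unresolved phosphorus signals to −60 °C and then −50 °C, since coupling emerges just below the onset of decomposition.
4. Count a species as product only if its phosphorus doublet persists under proton decoupling and it has an N–H near 10 ppm. A widely split proton doublet near 6.6 ppm warns of metal loss.
5. Integrate resolved, fully relaxed signals and divide product by total ligand. One equivalent may leave some complex unconverted.
6. Rerun the first acidified tube to test stability. These temperatures and the calculated dichloride assignment derive from a single ligand, and more basic amines may tolerate other acids.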